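Tagging with green fluorescent protein is meant to show where a protein lives. In leaf cells, I read, chloroplasts can produce a green rim unaided, suggesting a false location in their envelope. Chlorophyll's mainly red emission is no protection, and the rim's spectrum or lifetime must be checked.

Similarly, fluorescence excited at 295 nm is supposed to reveal how exposed a protein's tryptophan is. Some proteins add overlapping emission near pH 8, probably from ionized tyrosines, making a buried residue seem more accessible. Both methods give the target credit for light from elsewhere in the sample.

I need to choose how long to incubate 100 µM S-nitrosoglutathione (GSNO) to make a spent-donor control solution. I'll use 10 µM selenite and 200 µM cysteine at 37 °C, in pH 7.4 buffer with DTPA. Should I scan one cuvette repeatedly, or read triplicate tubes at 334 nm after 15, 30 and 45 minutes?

I'd be trusting one channel to identify a compound, when other material can occupy it. GSNO is my tag or tryptophan, and secondary reaction products supply the borrowed signal, here by absorbing. Triplicates would agree nicely that plenty of donor remained, and I'd discard a solution that was already spent. My background grows with time, so when I look matters as well as the spectrum.

Repeated scanning wins. Under these conditions GSNO is essentially exhausted in 5–6 minutes, after which products push A334 up to a plateau by about 13 minutes. Every tube would land on that plateau, and subtracting A500 wouldn't rescue it. I'll scan every 30 seconds for half an hour, find the minimum of A334 − A500, and choose my incubation from that time, once the spectra confirm loss of the GSNO band.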